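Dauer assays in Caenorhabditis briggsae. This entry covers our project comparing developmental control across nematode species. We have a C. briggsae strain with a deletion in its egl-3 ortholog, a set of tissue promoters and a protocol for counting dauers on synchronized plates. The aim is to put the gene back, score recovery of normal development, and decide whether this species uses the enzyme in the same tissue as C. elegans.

Never claim a conserved or shifted site of action from rescue alone. In C. elegans, convertases can sometimes work from tissues with no detectable substrate, perhaps by being secreted, and gut can rival or outperform neurons in insulin-dependent dauer assays. This rests on little evidence. Other labs, scoring other traits, find rescue confined to specific neurons, and nobody knows why. Determine the pattern in C. briggsae yourself.

1. Remove a redundant insulin to sensitize the strain. A convertase mutant may otherwise appear healthy, probably because opposing signals are lost together.
2. Make separate enzyme and substrate reporters that preserve genomic context. Their expression patterns need not coincide.
3. Drive the enzyme in the substrate-producing tissue, its other native tissues and one tissue where it is normally absent. The last reveals action at a distance. Score array-free siblings, because no tissue is a guaranteed negative.
4. Compute (M − T)/(M − B) from the dauer frequencies of double mutants (M), transgenics (T) and the sensitized strain (B). This gives the share of the defect corrected. Record expression levels too, since a strong promoter can flatter a tissue.
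5. Validate the promoters by rescuing a cell-bound component, such as the insulin receptor. Leaky expression can mimic distant action, particularly with promoters borrowed from another species.
6. If a distant tissue rescues, delete the proposed substrates to see whether they are required. Check cleavage by blotting tagged substrate from rescued animals with enzyme-null and uncleavable controls. For disulfide-linked peptides, use non-reducing as well as reducing gels, or a terminal tag may hide a failed distal cut.
7. Knock out the native gene in each candidate tissue and repeat rescue at single copy. Base the species comparison on this step, performed in both species, because an overexpressed enzyme may work from a tissue that the animal never relies on.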